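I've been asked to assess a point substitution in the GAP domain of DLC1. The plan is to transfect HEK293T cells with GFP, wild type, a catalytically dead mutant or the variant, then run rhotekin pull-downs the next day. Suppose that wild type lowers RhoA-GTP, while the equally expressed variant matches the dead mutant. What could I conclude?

I'd be relying on an undiminished whole-cell total, and totals can conceal a local change when enough unaffected material is counted with it. That happens in primary endothelium, where DLC1 can silence the basal Rho response to thrombin without reducing total RhoA-GTP. There I'd need TIRF imaging of a relocation sensor like dT-2xrGBD.

But this trap needs the normal inhibition to be invisible in bulk. In HEK293T cells, pull-downs do detect DLC1's effect, and my wild-type lane would show it on the same blot.

So I'll run the pull-down as planned, normalise to total RhoA, and repeat it in three independent transfections. If the pattern holds, I'll report that the substitution impairs DLC1's ability to lower RhoA-GTP in these cells.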